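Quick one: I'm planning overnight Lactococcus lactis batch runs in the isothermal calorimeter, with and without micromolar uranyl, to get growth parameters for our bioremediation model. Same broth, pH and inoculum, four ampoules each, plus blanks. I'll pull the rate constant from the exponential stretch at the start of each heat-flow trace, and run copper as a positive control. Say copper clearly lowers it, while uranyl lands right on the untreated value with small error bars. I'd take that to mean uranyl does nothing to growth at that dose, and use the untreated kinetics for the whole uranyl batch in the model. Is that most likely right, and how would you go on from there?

What would the matching rates tell me? They would show that early growth is unaffected, within your error bars. Could the instrument be missing a change in rate? The copper response and tight replicates make that unlikely. Could chemical heat from uranyl hide one? I doubt it. The dose is tiny, and you have blanks.

Could uranyl be harmful and still leave that slope untouched? I think so, because the broth does not stay the same. Lactococcus turns sugar into lactic acid, and the pH falls as the culture grows. Near the starting pH, much of the uranyl is probably bound by phosphate, carbonate or organic components. Acidification and accumulating lactate change that binding and can make it more available. The cells also face growing acid stress. So the early fit may cover exactly the period when uranyl matters least.

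Doesn't matching the pH take care of that? No, it only matches the starting point. Doesn't copper? No, copper has different chemistry. It shows that you can detect a metal that acts early. A culture that starts normally and then slows or stops sooner would give you the same rate constant as a healthy one.

Might uranyl simply stay harmless all night? It might, especially at a few micromolar in rich, well buffered broth. But the initial slope cannot separate those cases, and your model covers the whole batch.

So I would accept an unchanged initial rate, but I would not yet use untreated kinetics throughout. I consider later inhibition a substantial risk, though I can't predict its size. First, compare the full traces you will already have, including peak heat flow, its timing and total heat. Second, measure final biomass and pH in the ampoules, since fermentation heat can continue without growth. If those also match, use the untreated kinetics. If they diverge, keep the shared initial rate and fit a separate late phase for uranyl.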